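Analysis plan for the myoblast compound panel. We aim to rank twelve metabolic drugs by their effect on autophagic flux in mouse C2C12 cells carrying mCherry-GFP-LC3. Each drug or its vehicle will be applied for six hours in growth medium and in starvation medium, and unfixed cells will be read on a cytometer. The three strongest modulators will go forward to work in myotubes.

The ranking must allow for drugs that move red and green together, because a red-to-green ratio makes such compounds look weak or inactive. Several inducers and inhibitors behave this way in MCF-7 cells. Six hours of starvation also lowers mCherry almost as far as GFP in that line, probably through degradation of the reporter. Findings vary among laboratories, and myoblasts need their own check.

A six-hour pilot will therefore compare both channels and their ratio in fed and starved cells, each with and without 0.1 μM bafilomycin A1. If mCherry holds steady, we will retain the ratio and inspect both colours for every drug.

If mCherry drops enough to flatten the ratio and bafilomycin prevents this, we will duplicate all treatments in C2C12 cells expressing mCherry-GFP without LC3. For each colour we will calculate:

Loss = 1 − [(drug mean/vehicle mean) with LC3 ÷ (drug mean/vehicle mean) without LC3].

Vehicle wells will match the medium. Positive values indicate signal loss, and negative values indicate retention. In that case, we will choose the three leads from the separate GFP and mCherry scores.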